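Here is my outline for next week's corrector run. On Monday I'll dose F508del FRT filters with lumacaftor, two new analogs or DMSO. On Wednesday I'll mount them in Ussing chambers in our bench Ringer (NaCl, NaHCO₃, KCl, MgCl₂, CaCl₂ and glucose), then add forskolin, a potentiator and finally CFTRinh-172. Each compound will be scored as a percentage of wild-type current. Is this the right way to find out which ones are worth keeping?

Change the Ringer before Wednesday, because it is missing phosphate. Expect that to cost you around two-thirds of the stimulated current with lumacaftor, and your analogs could look feeble too. Wild-type filters show no detectable loss, so your scoring shouldn't be expected to compensate.

Make it with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, and check the pH. Leave the apical sodium in, as it probably supports phosphate uptake. Attach the recipe to every score, and discard no compound until you have recorded it in that bath.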